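A virologist would naturally assume that a brighter reporter makes a better assay. Yet brightening the signal from virus-like particles, by giving recipient cells extra replication proteins, can conceal inhibition by a defective genome. The extra supply probably relieves competition, or may lift unequal inputs to one plateau.

Channel physiologists meet a similar flattening. When a pore is chemically modified with concentrated reagent, losing most of the active reagent costs little speed, probably because a slow shape change sets the pace. The mechanisms differ, but generous conditions hide a large shortfall in each.

**Worked case**

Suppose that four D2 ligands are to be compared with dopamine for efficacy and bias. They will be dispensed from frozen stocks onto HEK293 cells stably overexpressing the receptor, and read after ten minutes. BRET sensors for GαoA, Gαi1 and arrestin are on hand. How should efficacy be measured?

The generous supply here is receptor. Like the added proteins or excess reagent, it may hold output near its limit when the input is poor, so that efficacy is overestimated. Simply diluting the ligand will not solve this, since responses at low doses also depend on affinity.

GαoA is particularly susceptible: very weak D2 agonists, even one scored inactive by cAMP, can reach 95–100% of dopamine's maximum. Predict full curves there. Because findings vary among laboratories, verify this by including aripiprazole, a weak partial agonist.

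Measure efficacy with Gαi1 or arrestin, testing up to about 10 µM and keeping the level of GRK2, which enhances arrestin recruitment, constant. For bias, fit each pathway globally to the operational model, subtract dopamine's transduction coefficient, log(τ/KA), from each ligand's, and compare the remainders between pathways.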